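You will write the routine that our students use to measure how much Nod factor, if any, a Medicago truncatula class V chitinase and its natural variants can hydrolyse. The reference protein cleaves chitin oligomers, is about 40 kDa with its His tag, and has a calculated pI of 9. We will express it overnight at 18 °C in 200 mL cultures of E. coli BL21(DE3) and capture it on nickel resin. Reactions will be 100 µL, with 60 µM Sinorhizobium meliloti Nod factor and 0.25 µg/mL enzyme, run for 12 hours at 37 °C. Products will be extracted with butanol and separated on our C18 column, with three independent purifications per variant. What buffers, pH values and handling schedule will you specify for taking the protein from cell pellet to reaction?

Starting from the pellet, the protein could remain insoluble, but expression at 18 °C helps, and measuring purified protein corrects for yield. Equal protein need not mean equal activity, though, and three purifications would repeat any damage done by the routine itself. Usual nickel buffers at pH 8 lie only one unit below a calculated pI, so pH 7.5 offers a cheap margin against aggregation. Beyond that, the stated facts give me no warning against the customary pH 5 assay.

It takes experimental data, so far sparse, to suggest that the customary routine can hide Nod factor cleavage while sparing chitin cleavage. Activity appears with pH 7.5 extraction, immediate glycerol and neutralization, and fresh assay at pH 7. Instability is only a suspected cause, and variants may differ.

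I would specify cold lysis in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, a 20 mM imidazole wash and 600 mM elution, all at pH 7.5. Immediately add an equal volume of glycerol, then 500 mM sodium acetate, pH 4.0, to reach pH 7.0, roughly half the eluate volume. Skip dialysis, since a further hundredfold dilution leaves under 3 mM imidazole. Quantify on a gel and assay that day in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA, beside an empty-vector blank. Splitting the first reference preparation between pH 5 and 7 will show whether assay pH matters.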